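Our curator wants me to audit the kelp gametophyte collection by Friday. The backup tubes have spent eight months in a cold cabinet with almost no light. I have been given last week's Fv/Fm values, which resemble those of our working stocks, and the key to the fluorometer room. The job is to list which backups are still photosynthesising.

I must run a rapid light curve on each backup. Even at an Fv/Fm near 0.5, long-stored algae may lack measurable electron transport, because the ratio shows potential only. I cannot assume kelp is exempt.

After ten dark minutes, I will apply nine increasing 20-second exposures, ending high enough to saturate working stocks. Using irradiance E, fluorescence F and the light-adapted maximum Fm′, I will compute transport as rETR = 0.5 × E × (Fm′ − F)/Fm′.

Tubes with measurable transport make the list. Any left untested get only the note "retains variable fluorescence".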